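Milk stored in 75% ethanol looks like poor material for a method that digests exposed host DNA while sparing DNA inside bacteria. Surely the damaged bacteria will lose theirs as well? Yet enough can survive to detect rare organisms by sequencing, for reasons still unknown. Killing a cell and erasing its signal are separate events, and confusing them makes us reject useful methods.

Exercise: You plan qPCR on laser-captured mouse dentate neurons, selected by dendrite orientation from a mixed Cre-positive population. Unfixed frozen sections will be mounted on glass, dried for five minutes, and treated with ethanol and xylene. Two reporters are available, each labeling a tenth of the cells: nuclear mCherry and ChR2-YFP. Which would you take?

Solution: The readout follows a lethal treatment, but requires only that one detectable component remain. The section is our preserved milk, and dendritic fluorescence our bacterial DNA. Presuming it destroyed favors the nuclear reporter, which would leave you unable to see orientation at all.

The milk only gives a reason to test survival. The particular fact is that fluorophores fused directly to multipass transmembrane proteins still trace dentate somata and dendrites after this treatment. Soluble reporters are lost on air-drying, probably by leakage, although for somata alone you should pilot existing tdTomato or EGFP with fresh embedding and sections kept frozen until rapid dehydration.

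Take ChR2-YFP, and verify that no 2A or IRES separates channel from fluorophore. Run a known positive through the exact unfixed protocol, cutting at 10–12 µm, and look for individual dendrites at 40× before collecting.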